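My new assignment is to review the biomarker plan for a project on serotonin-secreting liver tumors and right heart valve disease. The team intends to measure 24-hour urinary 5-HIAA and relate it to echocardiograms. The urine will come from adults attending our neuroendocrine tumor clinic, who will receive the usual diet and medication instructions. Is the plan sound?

I would worry about relying on 5-HIAA in mice with engineered serotonin-secreting liver tumors, where it can stay flat while the valves enlarge. Results there differ between labs, so I would check urinary serotonin alongside it against shams. These samples come from patients, however, and urinary 5-HIAA remains the standard marker for them. The mouse finding gives me no reason to replace it. I'll make sure the instructions explain how to collect a complete day's urine, and I'll approve the plan as written.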